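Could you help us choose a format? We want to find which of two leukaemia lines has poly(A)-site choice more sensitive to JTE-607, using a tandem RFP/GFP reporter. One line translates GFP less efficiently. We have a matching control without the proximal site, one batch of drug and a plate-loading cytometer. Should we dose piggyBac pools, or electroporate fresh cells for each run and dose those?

Unequal translation is the obvious concern, but subtracting each line's value for your control construct deals with it. I would think harder about the fact that your answer is a difference between hosts, and that one format measures it on free DNA.

A reporter outside the genome can react convincingly to a treatment in each host while understating how differently the hosts react. Nobody has established why. Your electroporated cells could therefore give two handsome dose curves that lie too close together, and you would call the lines equally sensitive. This rests on very few lines, so I can't say how much separation you would lose.

Use the pools. Transient poly(A) reporters can mask a difference between lines despite responding to the inhibitor, and integrating the same construct can bring it out. Make three independent pools per construct in each line and select for about two weeks, until an unselected culture given no transposase has stopped expressing the reporter. Titrate JTE-607 from 0.1 to 10 µM in both lines together, and compare the fall in control-corrected log2(RFP/GFP), with pools as replicates. Check the direction against endogenous isoform ratios in treated cells.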